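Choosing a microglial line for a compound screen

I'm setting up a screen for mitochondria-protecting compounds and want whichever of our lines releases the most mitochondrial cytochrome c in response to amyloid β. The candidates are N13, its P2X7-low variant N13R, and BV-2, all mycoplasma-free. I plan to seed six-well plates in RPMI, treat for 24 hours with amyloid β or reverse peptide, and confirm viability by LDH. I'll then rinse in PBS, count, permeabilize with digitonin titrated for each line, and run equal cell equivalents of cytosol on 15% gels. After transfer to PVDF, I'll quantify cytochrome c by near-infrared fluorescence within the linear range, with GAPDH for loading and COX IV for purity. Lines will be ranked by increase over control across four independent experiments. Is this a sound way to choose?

Cytochrome c reaching the cytosol does not necessarily stay there until harvest. A cell that releases it early can activate caspases, round up and detach within hours. The protein can also be degraded or leave the cell, whether through damaged membranes or shed vesicles, which stimulated microglia produce readily. At 24 hours, removing the medium and rinsing discards both exported protein and loose cells. The blot then measures what remains in the attached survivors, so the most responsive line could appear to release the least.

The LDH check helps by excluding extensive lysis, but early apoptotic cells can detach with intact membranes, and vesicle shedding need not cause much LDH release. Loading equal cell equivalents corrects the number of survivors without recovering what was lost. This matters particularly here because P2X7 promotes blebbing, vesicle shedding and membrane permeability. N13 and N13R may therefore differ in how well they retain cytosolic cytochrome c as well as in how much their mitochondria release, and the bias need not cancel between lines.

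Other concerns are better covered. Digitonin could itself puncture mitochondria, but titration for each line and matched reverse-peptide controls make that less likely. COX IV detects mitochondrial carryover, although it does not prove that the outer membrane is intact. A 15% gel and PVDF suit this small protein, and fluorescence within the linear range supports quantification. Differences in mitochondrial content could affect absolute signal, but comparison with each line's own control partly addresses them.

I would make two changes before choosing. First, collect the medium and rinse, recover floating cells for fractionation, and measure cytochrome c in the remaining liquid, cytosol and mitochondrial pellet, ranking lines by the increase in the fraction outside mitochondria. Second, add earlier harvests, at roughly four and eight hours, to catch release before degradation or cell loss. I am moderately confident that the single cytosolic endpoint risks misranking these lines, although the fractionation and blotting themselves look sound.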